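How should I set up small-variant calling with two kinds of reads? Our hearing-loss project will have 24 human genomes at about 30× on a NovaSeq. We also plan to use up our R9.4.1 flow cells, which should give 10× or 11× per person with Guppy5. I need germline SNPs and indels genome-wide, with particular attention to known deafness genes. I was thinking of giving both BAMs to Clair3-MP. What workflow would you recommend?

Start by running Clair3 on just the NovaSeq BAMs. With your mix of depths, expect Clair3-MP to give about three times as much error, measured as 1 − F1. It seems natural that extra reads would help, especially as the joint model was trained on such a mix, but here the callset gets worse. Staying with Illumina avoids all of that overall penalty.

Not every lab gets the same result, so run a small check before committing your 24 genomes:

1. Pick a truth sample, such as a Genome in a Bottle genome, that wasn't used to train the models. Its reads should match your chemistry and basecaller.
2. Keep one chromosome and thin the reads to your expected coverage. Testing at full depth could give you the opposite answer.
3. Make three callsets: Illumina alone, Nanopore alone and joint. Use your best caller for each single platform. If that is DeepVariant for Illumina, then DeepVariant is the one to beat.
4. Compare each with the truth set, keeping SNPs and indels apart. Do this for the whole chromosome and for the deafness genes on it.
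5. Divide the joint error by the error of the best single-platform callset. Below one, combining helps. If you land close to one, thin the reads again with a new seed and repeat.

If you could afford 30× Nanopore, joint calling would beat Illumina-only Clair3 overall, with better SNPs and with gains for both variant types in duplicated regions. Even then, genome-wide indels would stay worse, which is why you score them separately. You shouldn't expect an overall gain over DeepVariant at that depth, either.

With the flow cells you have, build the workflow around Illumina alone, and change it only if your ratio is below one for the variants and genes you care about.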